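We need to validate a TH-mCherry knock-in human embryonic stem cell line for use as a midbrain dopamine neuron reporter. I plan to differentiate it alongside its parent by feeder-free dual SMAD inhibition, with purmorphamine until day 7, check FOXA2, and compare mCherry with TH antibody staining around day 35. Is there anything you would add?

I would add a check of regional identity. Agreement between mCherry and TH shows that the reporter is faithful, but neurons outside the midbrain also make TH, and FOXA2 does not close that gap. A culture can be rich in FOXA2, LMX1A and OTX2 yet poor in EN1. Sustained purmorphamine considerably increases day 13 EN1 positivity while those three hold steady, an effect established so far in a single human line.

Stain progenitors from both your clone and its parent for the four markers. Where EN1 alone is sparse, run day 7 withdrawal beside 2 µM purmorphamine kept until patterning ends, using the same starting cells and otherwise identical media. Compare the percentage of all nuclei that are EN1/LMX1A double-positive on day 16. Switch if the longer treatment comes out ahead in that run and two repeats, with FOXA2 and OTX2 maintained. If it does not, retain your withdrawal, collect on day 16, and address any remaining EN1 shortage through the late CHIR99021 dose.

Then do the day 35 reporter comparison on batches with high co-expression.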